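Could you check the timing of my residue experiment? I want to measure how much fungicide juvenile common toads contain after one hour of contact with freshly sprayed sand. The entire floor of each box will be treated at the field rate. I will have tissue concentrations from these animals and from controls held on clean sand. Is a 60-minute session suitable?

Yes, it matches your question. An hour causes trouble in choice tests, where these toads can divide their early time evenly between clean sand and a product they avoid over a full day. Your whole floor is treated, so there is no side preference to emerge later, and your outcome is the residue after a fixed contact time.

Time each animal from placement, handle the controls identically, and sample promptly when the hour ends. Keep the 60-minute exposure and report the concentrations as residues after one hour of contact.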